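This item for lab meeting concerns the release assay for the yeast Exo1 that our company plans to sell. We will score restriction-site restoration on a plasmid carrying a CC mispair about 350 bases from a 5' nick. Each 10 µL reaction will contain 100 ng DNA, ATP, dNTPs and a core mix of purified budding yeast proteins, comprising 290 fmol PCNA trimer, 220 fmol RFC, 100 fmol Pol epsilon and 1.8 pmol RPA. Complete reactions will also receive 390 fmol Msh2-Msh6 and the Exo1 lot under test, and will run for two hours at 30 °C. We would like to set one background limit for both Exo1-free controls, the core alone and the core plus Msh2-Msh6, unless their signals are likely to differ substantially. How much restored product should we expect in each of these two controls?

For either control to score, something has to replace the nicked strand from the nick through the mispair, about 350 bases away. Without Exo1, what could do that?

The main candidate is the polymerase. With a 5' nick, synthesis heads towards the mispair, so strand displacement could restore the site without excision. We have ample PCNA, RFC and RPA, and two hours for a slow reaction to accumulate, so with Pol delta this would be a real concern. But proofreading-proficient Pol epsilon displaces strands very poorly and tends to idle at a nick. Its own exonuclease runs 3' to 5', away from the mispair, and refilling that gap restores nothing.

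Could the accessory proteins open the duplex for it? RPA can capture frayed ends, but melting hundreds of base pairs in a relaxed plasmid with magnesium present is implausible. RFC spends its ATP loading PCNA, and neither protein supplies a processive helicase.

Might Msh2-Msh6 separate the two controls? It binds mispairs, CC rather weakly, and forms sliding clamps, but it neither cuts nor unwinds DNA. We have no Mlh1-Pms1 for it to recruit to make new nicks near the mispair, and no Rad27 to support nick translation.

That leaves impurities. A trace 5' exonuclease or displacing polymerase could act over two hours, and one carried in with Msh2-Msh6 would raise only the second control. However, nothing stated suggests contamination, and running these controls would reveal it.

We should therefore expect little or no restored product in either, probably no more than a percent or two of the substrate, with no substantial difference between them. I am fairly confident of the similarity and less sure of the exact floor, which depends on substrate quality and detection. Let's use one background limit, taking its value from replicates of both controls.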